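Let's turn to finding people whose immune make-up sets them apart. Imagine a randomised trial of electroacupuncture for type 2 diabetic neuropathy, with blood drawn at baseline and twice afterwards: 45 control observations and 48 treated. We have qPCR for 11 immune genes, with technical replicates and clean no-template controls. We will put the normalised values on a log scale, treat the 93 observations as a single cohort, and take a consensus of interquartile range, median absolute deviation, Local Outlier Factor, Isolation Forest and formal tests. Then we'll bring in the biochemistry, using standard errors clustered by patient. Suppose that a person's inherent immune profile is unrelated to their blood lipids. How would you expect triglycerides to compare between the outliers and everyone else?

We would expect triglycerides to be about the same in the outliers as in everyone else, with a confidence interval for the difference that usually includes zero.

We might hesitate over having pooled arms and visits. An observation could look unusual because of electroacupuncture or when it was drawn, and clustering the standard errors would not remove that influence. To create a triglyceride difference, though, treatment or time would have to do two things: push immune expression into the extreme tails, and shift triglycerides appreciably in those same samples.

That is a demanding combination here. With three visits each, we have about 31 people, and roughly 32 of the 93 observations follow active treatment. A response shared by a third of the data would tend to move the quartiles and widen the spread, or form its own cluster, making those samples poor candidates for a consensus outlier call. The same goes for a shift shared by one visit. A few exceptional responders could be flagged, but their triglycerides would also need to move noticeably against the severalfold variation usual among people with diabetes. We have no reason to expect that, and listing the outliers by patient, arm and visit will show how they are distributed.

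So the first reading holds. We expect no systematic triglyceride difference, although with only a handful of outlying patients the two averages may differ somewhat by chance.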